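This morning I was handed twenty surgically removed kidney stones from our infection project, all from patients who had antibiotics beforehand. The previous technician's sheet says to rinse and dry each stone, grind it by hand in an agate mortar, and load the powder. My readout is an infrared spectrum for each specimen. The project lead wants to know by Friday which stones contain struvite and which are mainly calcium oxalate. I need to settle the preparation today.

I would hesitate over hand grinding if I were culturing these. Antibiotics can leave so few survivors that cells trapped in coarse pieces turn a sparse plate negative, and a short bead-beating run is then the better choice. But I am measuring minerals by infrared, so nothing depends on releasing living cells or getting a colony onto agar. The mortar suits this job. I will grind a representative portion, including core and shell, to a fine powder, clean the mortar between stones, and match the spectra against references as usual.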